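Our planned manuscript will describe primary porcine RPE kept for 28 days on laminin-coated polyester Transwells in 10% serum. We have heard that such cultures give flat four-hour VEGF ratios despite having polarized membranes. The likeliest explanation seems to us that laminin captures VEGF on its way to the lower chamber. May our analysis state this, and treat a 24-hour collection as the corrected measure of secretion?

Neither claim is justified. These cultures do show little consistent VEGF bias over four hours while bestrophin-1 (BEST1) is concentrated basolaterally, and that mismatch can be stated plainly. Capture by laminin is only one candidate explanation. Apical clearance may need longer to create a bias, or the cells may actually secrete less basally. Calling the ratio an artifact would go beyond the evidence.

We will report basal:apical VEGF as amounts, calculated from concentration and volume, with no adjustment for binding. If it is flat, we will try four-hour and 24-hour collections on the same coated and uncoated inserts. Both will be reported by duration, since the longer one is not a validated correction and a change would not itself demonstrate binding.

Our membrane polarity claim will rest on BEST1 in 10 µm cryosections at 63×, with basolateral intensity per area divided by apical intensity per area. If that exceeds one and resistance and morphology are satisfactory, we will retain laminin and present binding in the discussion as a hypothesis.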